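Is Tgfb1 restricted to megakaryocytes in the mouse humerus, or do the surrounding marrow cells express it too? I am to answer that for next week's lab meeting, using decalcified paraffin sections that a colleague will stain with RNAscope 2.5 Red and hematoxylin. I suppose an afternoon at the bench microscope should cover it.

A quick brightfield answer would wrongly write off the surrounding cells, whose signal is there but hard to see. The red product fluoresces, and viewing it that way shows signal across most of the marrow. I need each field twice, in brightfield for cell identity and through TRITC/Cy3 for expression. I will request a matched dapB section, image it identically and credit only signal above its background, with a positive control to confirm preserved RNA. I am moving my afternoon to the fluorescence microscope before I call anything negative.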